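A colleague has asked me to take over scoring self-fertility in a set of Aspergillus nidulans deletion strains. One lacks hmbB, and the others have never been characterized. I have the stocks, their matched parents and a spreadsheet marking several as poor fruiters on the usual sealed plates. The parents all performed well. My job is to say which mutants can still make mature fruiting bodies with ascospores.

My first impulse is to seal more tightly, but less air isn't always better. The hmbB strain makes tiny, almost empty bodies under tape, and also on ordinary unsealed plates. It can reach normal size on deep agar left unsealed. Healthy parents tell me nothing about this, since they tolerate either closure.

So each strain gets three treatments on complete medium: taped, ordinary unsealed, and unsealed with 40–45 mL per 9 cm dish. All go into darkness at 37 °C, with no airtight containers. I can't assume the deep plates will suit the unknowns. The evidence is slim, the oxygen explanation is unmeasured, and hmbA deletions need sealing for normally distributed cleistothecia.

Where and when I sample also matters. I'll leave free colony margins and search there for the rare large bodies, scoring them apart from the miniatures. From separate plates at two, four and six weeks, I'll size and crush ten or more cleaned bodies individually and count their spores. For hmbB, I expect abundance only at weeks four to six, with practically none alive by the end.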